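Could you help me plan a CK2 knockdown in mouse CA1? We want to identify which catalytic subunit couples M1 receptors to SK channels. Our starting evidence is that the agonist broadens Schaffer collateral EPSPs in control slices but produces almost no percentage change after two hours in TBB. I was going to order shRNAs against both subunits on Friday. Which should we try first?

Confirm CK2 dependence before ordering. TBB alone can broaden EPSPs, even in apamin, so your percentages may hide a ceiling while M1 still suppresses SK.

In vehicle and TBB slices, step cells from −50 to +10 mV for 100 ms. Measure the returning tail at baseline, with agonist, then with 100 nM apamin. Subtract the apamin value from both others and divide agonist by baseline. Pursue knockdown if TBB brings that fraction nearer 1 than vehicle does.

Other groups' findings are mixed, so also watch TBB's effect on untreated EPSPs.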